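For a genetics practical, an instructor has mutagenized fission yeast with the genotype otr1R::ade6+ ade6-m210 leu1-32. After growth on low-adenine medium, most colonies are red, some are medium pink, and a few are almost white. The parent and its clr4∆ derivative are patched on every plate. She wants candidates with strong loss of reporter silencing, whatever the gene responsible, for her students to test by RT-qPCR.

Red pigment accumulates when adenine-limited cells lack Ade6 activity. Releasing the reporter supplies the enzyme, so colonies become paler. The shade reached on complete heterochromatin loss depends on the endogenous allele. With ade6-DN/N that endpoint is pink, and choosing whiter colonies can favor chaperone, transcription or pigment defects. Her strain carries ade6-m210, where the endpoint is faint pink to nearly white. It follows that she should pick the palest colonies as usual and proceed to RT-qPCR. Because shades are not consistent across laboratories, she should check her picks against the existing clr4∆ patches.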